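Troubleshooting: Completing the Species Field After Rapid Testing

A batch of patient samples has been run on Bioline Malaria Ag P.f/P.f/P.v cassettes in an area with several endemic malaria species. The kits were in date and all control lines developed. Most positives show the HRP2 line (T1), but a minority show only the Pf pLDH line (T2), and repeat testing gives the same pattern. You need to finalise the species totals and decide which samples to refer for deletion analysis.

The T2 line is not reliably specific to falciparum. Roughly four in five detectable P. malariae and P. ovale infections may trigger it while leaving T1 and the vivax line (T3) blank. Repeating the test simply repeats the cross-reaction, and trusting the printed label exaggerates both falciparum and possible deletions.

**Correct the coding.** Change every T2-only entry to "malaria positive, species unresolved". Do not use "presumptive falciparum". Retain these cases among overall positives, but withhold them from the falciparum total pending confirmation. Store all three line readings. Read T1 as falciparum whether or not T2 accompanies it, and an isolated T3 as vivax. Neither reading rules out a second species, and a negative cassette does not rule out malariae or ovale. Band darkness cannot separate the species.

**Look after the patient.** Take a dried blood spot, then treat without delay according to national guidelines, allowing for possible falciparum.

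**Establish the species.** Obtain expert microscopy or PCR for falciparum, vivax, malariae and ovale. Refer a sample for deletion analysis only once PCR shows falciparum. Bring ovale patients back to be assessed for relapse prevention.

**If confirmation is unavailable.** State falciparum positivity twice, omitting and then adding the unresolved cases. To judge how many might be falciparum, calculate the share dF / (dF + 0.86M + 0.8O). F, M and O are the numbers of detectable single-species falciparum, malariae and ovale infections, and d is the proportion of falciparum showing just T2. When d is small, other species can easily dominate.

**Verify the cause locally.** Laboratories have reported conflicting results, and the ovale rate is particularly uncertain. Cross-reaction may also be rarer at low densities, and these rates should not be applied to other products. Build a table of band pattern by PCR species and replace the coefficients with your own. Compute specificity against each non-target species individually, since pooled values and WHO falciparum and vivax panel scores can look reassuring despite this problem.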